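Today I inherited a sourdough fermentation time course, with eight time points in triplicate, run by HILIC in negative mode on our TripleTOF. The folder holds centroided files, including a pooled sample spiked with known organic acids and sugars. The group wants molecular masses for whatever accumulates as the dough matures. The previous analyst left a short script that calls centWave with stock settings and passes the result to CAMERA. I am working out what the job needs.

Each mass will depend on finding [M-H]- together with at least one related ion. Those partners are often faint, and on this instrument's centroided scale many will never hold 100 counts for three scans. That is exactly what the stock prefilter requires. I could therefore get convincing time profiles from the main ions and still have few masses.

The evidence I know of is narrow and concerns protonated ions, but an absolute cutoff takes no account of polarity. Processing the pool both ways will tell me how much it matters here.

First I will note which adducts and fragments co-elute with the spiked compounds in the raw data, covering early, late, weak and strong peaks. Then comes the key change, `prefilter = c(0, 0)`, with `noise = 0` and `snthresh = 6`. I will accept stricter values only if my noted ions remain.

I will use `groupFWHM` and negative-mode adduct rules, and loosen or skip `groupCorr` if it separates known partners. Once the spiked compounds return the right masses, I can process the series, keeping lone features as tentative [M-H]- candidates.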